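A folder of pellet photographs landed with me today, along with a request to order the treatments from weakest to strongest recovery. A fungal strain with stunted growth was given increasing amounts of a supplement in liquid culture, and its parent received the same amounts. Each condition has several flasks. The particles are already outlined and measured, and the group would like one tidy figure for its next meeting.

My first thought is to graph morphology number, but what would halfway recovery look like? Uniformly short hyphae make a fairly smooth pellet. If normal ones come back only here and there, I get a rounder pellet with a shaggy edge. Aspect ratio and solidity both drop. Since the score is approximately (solidity/aspect ratio)^1.5, a tenth off each changes nothing. It ignores size too, so my tidy figure could make a useful supplement look inert.

I need separate panels for diameter, area, aspect ratio, solidity and the score. I'll add pelleted percentage, 100 × pellet area / total fungal area, after checking the size cutoffs on outlined photographs.

The order will come from how far diameter, aspect ratio and pelleted percentage sit from the equally supplemented parent, with intervals across flasks and ties stated.

Should solidity count? Only if the edges show that it follows recovery. Folding it into a combined distance would carry the same bias. The patchy regrowth idea rests on limited visual evidence, so I'll check under the microscope whether ragged margins are healthy, damaged or badly traced.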